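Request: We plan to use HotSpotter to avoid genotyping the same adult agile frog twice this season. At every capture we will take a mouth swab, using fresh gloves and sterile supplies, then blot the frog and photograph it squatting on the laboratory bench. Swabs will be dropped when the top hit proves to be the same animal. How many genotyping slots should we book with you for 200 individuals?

Reply: Carry-over of DNA between frogs is already dealt with by your fresh gloves and supplies. The number of slots turns instead on whether one subject gives the same image twice. Reflections, surface shadows and altered posture all change what a matching program sees. A squatting frog hides leg markings, and its bumpy skin casts shadows however well you blot it. Some repeats would pass as newcomers, so 200 slots would yield fewer than 200 individuals.

Take the pictures through water, which removes most shine and shadow, with the legs held to reveal their pattern. Rinse the swabbed frog, and have a colleague dip it briefly, back upwards, in a plain basin of shallow, clean water, gently drawing the ankles backwards without straightening the legs completely. Photograph from overhead with no flash or direct light. Then book 200 slots and a few spares, adjusting once you have tested known recaptures.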